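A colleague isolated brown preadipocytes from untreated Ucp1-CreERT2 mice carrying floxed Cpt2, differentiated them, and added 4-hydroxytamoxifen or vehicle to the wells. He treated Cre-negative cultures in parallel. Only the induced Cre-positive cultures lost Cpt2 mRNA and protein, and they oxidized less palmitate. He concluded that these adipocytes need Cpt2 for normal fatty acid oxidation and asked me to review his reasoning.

His reasoning holds. This driver calls for caution when tamoxifen is given to a mouse and a whole-body effect is credited to brown fat. A few choroid plexus cells may then recombine unnoticed by a tissue panel, which justifies a reporter survey. Here, both induction and measurement took place in dishes of fat-derived cells, so no brain site could contribute. Transcript and protein measurements are the right evidence of deletion, and his Cre-negative wells control for the drug. I told him to report the result for cultured brown adipocytes as planned.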